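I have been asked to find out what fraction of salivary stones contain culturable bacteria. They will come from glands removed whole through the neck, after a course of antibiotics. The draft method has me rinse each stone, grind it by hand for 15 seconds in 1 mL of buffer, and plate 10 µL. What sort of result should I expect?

Contamination during removal through the mouth would be the usual fear, but these never travel that way. What bothers me is looking for something inside a dense body after barely opening it. Poor access makes things seem scarce. Undamaged leaf hairs look short of pectin in a quick stain, probably just because dye enters slowly.

Here mineral chips could keep surviving bacteria off my plates. I am sampling only 1%, so I suspect that the positive fraction will come out low.

In kidney stones, counts can hover near the plating limit, and brief grinding misses roughly a quarter of positives. A single short bead beating appears to release more than it kills there, but I cannot assume that balance for salivary stones. I will split the first stones into equal masses and randomise the halves between grinding and metal beads in reinforced tubes, for 15 seconds at about 8,000 rpm. Both get 1 mL of buffer and their own blanks. If the extra positives fall consistently on the beaten side and the blanks are clean, I will beat the rest.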